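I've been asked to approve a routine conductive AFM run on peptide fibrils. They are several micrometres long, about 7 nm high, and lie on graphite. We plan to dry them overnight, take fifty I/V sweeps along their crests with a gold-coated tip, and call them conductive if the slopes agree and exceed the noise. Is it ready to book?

The plan credits all the current to an object that barely separates two electrodes. At such spacings, a signal can arise even when the object insulates. With nanoparticles, leakage of uncertain origin can persist to around 20 nm, although tunnelling fades within about two. My fibrils leave the tip well inside that range, so I suspect we could label an insulating peptide a wire. Neither drying nor fifty matching curves would exclude that.

It isn't ready. Some labs see almost nothing through a few nanometres, and with reports so mixed I need our own limit. I'll add vaterite and gold particles on graphite, from fibril height to beyond 20 nm, keeping tip type and settings fixed. Plotting zero-bias slope against contact height should show where vaterite goes silent while gold still conducts. Only fibril points above that height will count. I'll report any current below it as indistinguishable from tip–substrate leakage.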